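Cholesterol efflux assays measure how well serum draws cholesterol out of cells. With human serum, a transporter called ABCA1 handles a substantial share. Expect the same of mouse serum and you can overstate that share severalfold, possibly because mice have less of the particle that accepts the transporter's cargo.

Chemists meet a similar surprise when choosing the pH for magnetic resonance measurements on a labelled hyaluronan sugar. Generic rates for hydrogen exchange with water point well below the best value, probably because two of its hydrogens behave atypically. In both cases, a borrowed number makes the newcomer seem more familiar than it is.

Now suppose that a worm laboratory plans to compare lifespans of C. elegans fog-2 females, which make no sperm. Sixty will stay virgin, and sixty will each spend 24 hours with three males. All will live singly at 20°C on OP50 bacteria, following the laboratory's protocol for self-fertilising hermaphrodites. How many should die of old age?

Experience with hermaphrodites says about 56 per group. But that experience is this laboratory's human serum, or its generic exchange rate: it comes from animals that reproduce differently, and may promise far too much data.

The particular losses have to be learned by observation. Virgins might be expected to wander off and dry on the dish wall, yet that may claim just 1%, while over half can rupture at the vulva. Brief mating nearly abolishes rupture, but offspring can then hatch inside half the mothers.

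Expect about 25 age-related deaths per group, and start 100–135 animals if you need 45. Results vary between laboratories, so check with a pilot followed until death, recording the day and cause of every loss.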